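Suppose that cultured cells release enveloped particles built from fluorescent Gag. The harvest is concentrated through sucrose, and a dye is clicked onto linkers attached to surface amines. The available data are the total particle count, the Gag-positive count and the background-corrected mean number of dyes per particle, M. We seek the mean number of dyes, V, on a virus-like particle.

Bulk fluorescence sums over everything present, including extracellular vesicles, whose fraction is f = 1 − Gag-positive/total. If each vesicle averages E dyes, then M = fE + (1 − f)V, so V = (M − fE)/(1 − f).

Reporting M as V assumes equal reactivity, which a common cellular origin does not ensure. E can approach M/f, leaving V near zero even when M is in the hundreds. Therefore, estimate E using mock-transfection vesicles matched for culture history, concentration and labelling conditions. Since these are proxies, confirm by imaging how many Gag-positive particles carry dye.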